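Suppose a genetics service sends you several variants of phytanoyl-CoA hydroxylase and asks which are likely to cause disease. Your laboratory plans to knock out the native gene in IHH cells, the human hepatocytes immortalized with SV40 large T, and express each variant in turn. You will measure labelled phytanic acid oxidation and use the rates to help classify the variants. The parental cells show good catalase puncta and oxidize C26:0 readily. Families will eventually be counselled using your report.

Your classification assumes that a good enzyme would work in these cells. But the hydroxylase carries peroxisomal targeting signal 2, or PTS2, and IHH lacks its receptor, PEX7. Even a harmless variant would be left in the cytosol and could look inactive. The line is already markedly short of both α-oxidation and plasmalogens. Catalase reassures you falsely because it takes the PTS1 route, and β-oxidation holds up too.

So build your assay in HepG2, or in control skin fibroblasts if you can do without liver origin. That choice matters more than anything else today.

The IHH finding rests on a single stock. Assume yours shares it until you have tested it beside HepG2 and, ideally, known PEX7-deficient cells. Here is how.

First, stain catalase and thiolase. Dots of catalase with a haze of thiolase mean selective PTS2 failure. If both are hazy, suspect a general import defect.

Second, blot thiolase and alkyl-DHAP synthase. Peroxisomes trim both, so seeing only the larger precursors tells you they never arrived.

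Third, measure α-oxidation and β-oxidation with labelled substrates, in picomoles per hour per milligram of protein, against your controls. Remember that a faulty hydroxylase also lowers α-oxidation alone, but spares thiolase import and plasmalogens.

Fourth, measure plasmalogens as C16:0 or C18:0 dimethylacetal over the matching methyl ester. Your normal reference here is control fibroblasts, since an unmeasured HepG2 stock may itself be very low.

Fifth, transfect PTS2-GFP with either PEX7 or its co-receptor PEX5L, and look for puncta three days later. In IHH, only PEX7 restores them.

Sixth, blot PEX7 and amplify every exon. Expect absent protein and no exon 1 product, suggesting a deletion.

Could you just add PEX7 and carry on? You would first have to demonstrate metabolic recovery, because rescue is established only for import. Whichever host you choose, classify nothing until the wild-type enzyme works in it.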